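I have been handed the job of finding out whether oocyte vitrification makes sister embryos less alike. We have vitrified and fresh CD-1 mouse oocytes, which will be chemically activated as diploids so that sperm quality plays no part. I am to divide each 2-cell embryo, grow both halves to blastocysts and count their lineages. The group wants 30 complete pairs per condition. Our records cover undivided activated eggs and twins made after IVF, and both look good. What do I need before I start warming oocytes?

First I need a medium that works for embryos that are both parthenogenetic and split. Our records cannot tell me that. KSOM(aa) can support each of our recorded groups and still largely fail with the combination, and I might then blame vitrification or my hands. This is known from just one laboratory, with B6C3F1 oocytes, homemade medium and atmospheric oxygen. The cause is unknown, so I must check CD-1 myself.

I will begin with SAGE 1-Step and run Global beside it, both being commercial single-step human IVF media. For each oocyte condition, I will share activation batches between the media, giving each about 25 split parthenotes. Intact parthenotes and split fertilized embryos will go alongside. If only the split parthenotes fail, my next move is another medium.

I must separate the cells within five hours of first cleavage. Each goes into 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, with no oil and no medium change. Early survival can be excellent even when development later fails, so I will wait and tally pairs giving two, one or no blastocysts.

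Only then can I choose one medium for both conditions and fix the numbers. Each condition needs 30/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, including warming losses, s is pair survival after splitting, q is the fraction of surviving pairs giving two blastocysts, and r is pair recovery through imaging. I will use a lower confidence bound for q.

Finally, I will count NANOG-positive epiblast, SOX17-positive primitive endoderm and CDX2-positive trophectoderm, dividing the higher sister's count by the lower. Ratios around two for epiblast and near one for trophectoderm would not suggest bad culture. Small counts inflate ratios, so I will compare mine with random binomial partitioning and list zeros separately.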